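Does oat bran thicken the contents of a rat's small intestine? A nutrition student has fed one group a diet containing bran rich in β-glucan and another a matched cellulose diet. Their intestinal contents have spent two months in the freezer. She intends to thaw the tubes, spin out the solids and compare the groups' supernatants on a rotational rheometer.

Start with what the rheometer senses, which is thickening by dissolved material. Write a bran reading as B + fG, where B is background viscosity, G is the polymer's potential contribution and f is the fraction expressed.

Freezing probably aggregates β-glucan, although that mechanism is unproven. After gentle thawing, f can approach zero. Both groups then read about B, even when G is large.

Heat raises f to f′, but also raises the background to B′, roughly 2B. Heated bran minus unheated control therefore equals f′G + (B′ − B). Cancelling that background term requires heated controls:

Diet effect = heated bran − heated control = f′G.

The procedure follows. Spin thawed, mixed contents at 12,000 × g for 10 minutes and halve every supernatant. Seal one half, hold it at 80°C for 10 minutes, mix and cool. Measure both halves at identical temperature and shear rate, and report both.

Nothing guarantees that f′ matches the fraction expressed inside the rat. The result describes recoverable thickening, while physiological values call for fresh, unheated contents.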